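Does a strain's label still describe its descendants? Root bacteria are often tracked by a resistance plasmid, but some wild isolates lose it when grown without antibiotic. Selective plating then misses many of their cells and understates their success. Any engineered trait can become scarce when cells multiply well without it.

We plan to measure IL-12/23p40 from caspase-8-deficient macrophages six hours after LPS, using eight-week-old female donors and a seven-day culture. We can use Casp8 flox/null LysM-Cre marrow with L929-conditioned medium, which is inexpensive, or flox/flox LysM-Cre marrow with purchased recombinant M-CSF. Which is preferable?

Both options expand cells while introducing a harmful trait, so those lacking it stand to gain. Undeleted cells correspond to the plasmid-free bacteria, except that they never acquired the trait. The flox/null design may favour them most, since one excision could remove caspase-8 while progenitors still require it. Their normal secretion would mask the drop in p40 that deficiency produces.

Choose flox/flox, with M-CSF at 100 ng/mL and Cre-negative flox/flox littermates as controls. This can generate deficient macrophages without necroptosis rescue. Keep the whole combination, as neither the timing explanation nor the need for this dose has been tested directly. Other laboratories' results are inconsistent, so run a pilot, compare yields, and confirm deletion in the differentiated cells by PCR and immunoblot.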